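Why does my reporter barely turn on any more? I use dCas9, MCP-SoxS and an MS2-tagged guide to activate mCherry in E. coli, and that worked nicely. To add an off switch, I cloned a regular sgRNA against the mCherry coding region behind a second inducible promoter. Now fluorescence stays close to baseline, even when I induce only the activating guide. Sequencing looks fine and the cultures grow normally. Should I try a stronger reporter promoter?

Leave the reporter promoter alone for now, and give your off-switch guide the same MS2 scaffold as your activating guide.

Your uninduced promoter probably leaks some sgRNA. That can hurt twice, because it represses mCherry directly and also takes dCas9 from the activator. At equilibrium, the fraction of dCas9 holding the activating guide is approximately

Ka·A/(1 + Ka·A + Kr·R).

Here A and R are the free activating and repressing guide concentrations, and Ka and Kr are their affinities. For a plain sgRNA, Kr seems to be much larger than Ka, so a little goes a long way, whether or not it has a DNA target. A stronger reporter promoter would not change that split.

To rebuild, put both spacers on an identical backbone, for example b2 with one MS2 hairpin at the 3′ end. Position then decides what each does. Aim about 81 bases upstream of the transcription start for activation, and stay downstream of the promoter for repression. It sounds odd to bring SoxS to an off switch, but it does not stop a downstream complex from repressing. Do verify your own site.

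Next, make enough MCP-SoxS to serve both guides, bearing in mind that more may raise background too. Use a tight promoter for the repressor and moderate expression for both, as equal guides can still fill all the dCas9.

Finally, measure fluorescence with neither guide induced, each alone and both together, then repeat with a reporter lacking the repression site. In that control, inducing the repressor should do nothing. If activation falls, turn the repressor down while checking that it still silences the original reporter. If only the original reporter activates poorly with the repressor uninduced, suspect remaining leak.

Trimming four spacer bases is unlikely to rescue this same-gene layout, and extra dCas9 offers only a predicted partial rescue, with toxicity at high levels. Some labs do get mixed scaffolds to work, and the affinity explanation is unmeasured, so run those controls.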